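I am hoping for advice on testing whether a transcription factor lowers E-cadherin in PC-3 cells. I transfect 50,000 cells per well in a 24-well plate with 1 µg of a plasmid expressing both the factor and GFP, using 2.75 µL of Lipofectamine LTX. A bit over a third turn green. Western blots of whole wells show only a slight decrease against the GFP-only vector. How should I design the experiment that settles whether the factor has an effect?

Raise the expressing fraction first, and try doing it with much less plasmid. If only a third of cells express the factor, even complete repression in those cells removes only about a third of the band. More blots will not undo that dilution.

PC-3 cells take up DNA well, but an excess probably triggers defenses that suppress expression. A tenth of your dose may turn a minority of positive cells into a clear majority.

1. Set up triplicate wells with 1, 0.5, 0.25, 0.1 and 0.05 µg plasmid, plus lipid-only controls, for each harvest. Expect the best dose to be near 0.1 µg.
2. Keep LTX at 2.75 µL throughout, however unusual the ratio looks. Do not make up the DNA mass with empty vector. Its effect is untested, but it could restore the stimulus you are removing.
3. At 24 and 48 hours, record percent GFP-positive, brightness and viable count. Choose the lowest dose on the plateau of percent positive, and confirm by blot that it produces enough of your factor.
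4. Measure IFNL1 by RT-qPCR across doses. Avoid relying on downstream antiviral genes, which tend to stay induced even with little DNA.
5. If coverage remains poor, try keeping serum present during transfection for a modest gain, or move to electroporation.
6. Compare factor and control plasmids at the same chosen dose in at least three independent transfections. Record the positive fraction alongside each normalized blot. The expected bulk decrease is roughly that fraction multiplied by the decrease within expressing cells.

Support for the dose effect is limited to one line, reagent and EF1α reporter, which is why you should titrate your own construct. The immune explanation is also unproven, since more lipid per microgram may simply make better complexes. Either way, a small change in E-cadherin is much easier to interpret once most cells express the factor.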